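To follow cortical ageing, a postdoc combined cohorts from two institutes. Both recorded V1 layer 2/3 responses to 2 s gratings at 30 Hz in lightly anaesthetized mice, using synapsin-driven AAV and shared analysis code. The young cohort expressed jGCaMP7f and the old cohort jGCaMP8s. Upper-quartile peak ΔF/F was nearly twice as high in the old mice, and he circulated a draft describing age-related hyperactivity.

The indicator alone could explain this difference. Relative to jGCaMP7f, expect 30 Hz grating peaks of about 1.9 times with jGCaMP8s, 0.85 with 8m and just 0.4 with 8f. All three have bigger single-spike signals, but fast-decaying responses peak between frames and probably sum less, so single-spike figures cannot supply the correction. He should multiply the young benchmark by 1.9, which removes nearly all of his effect. Because that factor is approximate, any ageing claim needs young jGCaMP8s mice recorded with the same stimulus and frame rate.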